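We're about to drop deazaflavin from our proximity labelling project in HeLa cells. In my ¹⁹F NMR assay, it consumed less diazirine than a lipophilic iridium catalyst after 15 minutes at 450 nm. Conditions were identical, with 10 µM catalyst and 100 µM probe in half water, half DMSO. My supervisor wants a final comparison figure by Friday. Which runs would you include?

Include deazaflavin in PBS with only 2% DMSO before you drop it. In your present mixture, it photochemically oxidises DMSO to dimethyl sulfone, which shortens its working life and makes it look worse than it would in water.

Dilute 10 µL apiece of your DMSO stocks, at 10 mM probe and 1 mm catalyst concentration (that is, 1 millimolar), into 980 µL PBS at pH 7.4. Show both catalysts in both solvents, emphasising buffer, and add a water-soluble iridium analogue if available. The solvent penalty is not precisely known, and this layout measures it for you.

Give the sealed vials 10 minutes of argon sparging, then 1, 2, 5 or 15 minutes of light. Spike with 100 µM 4-(trifluoromethyl)benzoic acid and plot 100 × (1 − R/R₀), using the probe-to-standard integral ratios with light (R) and without it (R₀).

Before the final choice, compare protein labelling in air and toxicity in your cells. Iridium may label more strongly, while deazaflavin is likely to be gentler. Also test 10 mM glutathione, which can roughly halve conversion with deazaflavin.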